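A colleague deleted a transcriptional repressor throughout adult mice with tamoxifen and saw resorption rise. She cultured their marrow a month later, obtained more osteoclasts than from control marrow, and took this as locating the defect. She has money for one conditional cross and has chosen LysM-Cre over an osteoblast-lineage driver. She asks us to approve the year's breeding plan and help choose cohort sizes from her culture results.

The choice of driver needs checking before the cohort sizes. Her macrophages spent a month in animals whose stroma and endocrine organs also lacked the repressor. Effects of that exposure can persist in culture and might explain everything she saw. She could spend a year deleting the gene in the wrong lineage.

Her existing colony can inform the decision within weeks. She should take macrophages from undosed floxed mice, with and without CreERt2, and give half of each preparation 300 nM 4-hydroxytamoxifen for 72 hours and half vehicle. After confirming protein loss, she should add RANKL, including a submaximal dose, and measure osteoclast formation and resorption. The intrinsic effect is the treatment difference in Cre-positive cells minus that in Cre-negative cells.

If this reproduces her earlier increase, the myeloid cross is justified. If it lies near zero and its confidence interval excludes that increase, other cells become the better bet, though culture can miss roles in early progenitors. Measuring RANKL in bone would help assess the osteoblast option. Cohort sizes should then come from the variability of the bone endpoint itself.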